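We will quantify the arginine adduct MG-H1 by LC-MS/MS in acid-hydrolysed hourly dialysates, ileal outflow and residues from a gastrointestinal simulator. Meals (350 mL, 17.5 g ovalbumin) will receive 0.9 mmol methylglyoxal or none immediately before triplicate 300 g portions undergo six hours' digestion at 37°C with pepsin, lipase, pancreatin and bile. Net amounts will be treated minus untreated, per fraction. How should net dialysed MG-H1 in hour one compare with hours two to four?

The measurement responds to MG-H1 present after acid hydrolysis, whether it began as the free adduct, a peptide-bound adduct or a precursor converted during work-up. Subtracting the untreated meal removes MG-H1 already in the ovalbumin and enzymes. The 300 g portion supplies roughly 0.77 mmol methylglyoxal and 5 mmol arginine residues, but little adduct should exist at the start. Reaction is slow in the acidifying stomach and faster near neutral intestinal pH. Adducts on protein must also be released as small peptides before they can dialyse. Emptying, reaction, proteolysis and dialysis therefore all delay the signal.

The main competing source is unreacted methylglyoxal, which dialyses alongside arginine-containing peptides and could form adduct in the collection vessel or during hydrolysis. The untreated meal cannot correct for this. Even with no adduct formation during digestion, a positive net signal could therefore appear. To reverse the time course, however, this contribution would have to be concentrated in hour one. That is unlikely, because much of the meal is then still in the stomach and the peptides needed for the artefact also arrive late. Strong acid further suppresses guanidine reactivity. Spiking untreated dialysate with matching methylglyoxal before storage and hydrolysis would show how much it affects absolute amounts.

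Acid hydrolysis can also destroy MG-H1 or interconvert related adducts. Recovery would need to differ substantially between hours to change their order, which is unlikely with similar dialysates treated identically. Labelled standard added before hydrolysis would track losses.

Net dialysed MG-H1 should therefore be low in hour one and clearly higher in each of hours two to four, probably peaking around hours two to three and declining as the meal clears. The exact ratio depends on the emptying and dialysis settings.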